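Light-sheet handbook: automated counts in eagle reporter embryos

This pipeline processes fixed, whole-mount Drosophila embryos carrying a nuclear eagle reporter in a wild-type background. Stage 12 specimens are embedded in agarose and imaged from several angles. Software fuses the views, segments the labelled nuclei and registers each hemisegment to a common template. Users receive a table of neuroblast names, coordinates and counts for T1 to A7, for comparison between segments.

1. Allow five reporter-positive neuroblasts per thoracic hemisegment and four per abdominal one. A template built on the classical four drops one thoracic cell in five. It also gives the name NB3-3 to the extra cell, provisionally NB3-4, which occupies the expected site at row three, column three.

2. Select embryos that have finished delaminating but are still at stage 12. Thoracic NB6-4 and NB7-3 die around stages 13 to 15. Handle Hox mutants and gnathal or terminal segments separately, as their arrays differ.

3. Counterstain for Msh and Engrailed, adding Deadpan where possible to exclude labelled progeny. Protect the Msh channel, because the reporter, Engrailed and Runt cannot tell NB3-3 from NB3-4.

4. Classify the posterior, Engrailed-positive NB6-4 and NB7-3 first. This narrows the candidates to three in the thorax and two in the abdomen. Record whether abdominal NB6-4 is counted, since it is a glioblast.

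5. Assign NB3-3 to the remaining Msh-negative nucleus, overriding registration. In the thorax it lies one place lateral to its abdominal position. Ems staining confirms it.

6. Assign NB3-4 to the Msh-positive nucleus directly medial to thoracic NB3-3, and NB2-4 to the Msh-positive nucleus anterolateral to NB3-3. Eyeless offers a check, being present in NB3-4 and absent from NB3-3.

7. Inspect any thorax that does not total thirty. Adjacent nuclei can merge or be missed, and a supposed duplicate may be real, so read its markers before deleting it.

8. Use each specimen's abdomen as the negative control. It should have no reporter-positive, Msh-positive neuroblast medial to NB3-3. Do not force the wider Msh patterns to match, because NB2-3 and NB5-7 are also missing there.

9. Hand-score a subset to set your expected detection rate, since evidence for the fifth cell is limited. Export markers with names, because other maps apply "NB3-4" differently.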